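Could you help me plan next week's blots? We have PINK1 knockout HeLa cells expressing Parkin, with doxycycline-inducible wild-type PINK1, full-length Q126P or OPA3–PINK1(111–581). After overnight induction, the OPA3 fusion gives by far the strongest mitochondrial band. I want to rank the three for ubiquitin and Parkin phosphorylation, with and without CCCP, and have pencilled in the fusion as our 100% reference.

Make depolarized wild type your reference. I expect it to rank first, with the fusion near background in both conditions. Despite reports of Parkin recruitment, anchoring bypasses the TOM engagement that activation probably needs. Q126P should also be low, because it disturbs the predicted 111–135 helix that packs against the C-terminal extension.

1. Add kinase-inactive D384A and HSP60–PINK1(111–581), confirming that both fusions retain Ile111. An active HSP60 version shows that the fragment itself works.
2. Adjust doxycycline to control expression, then apply vehicle or 10 µM CCCP for three hours.
3. Verify depolarization through OPA1 cleavage and import through basal PINK1 cleavage.
4. Probe mitochondrial PINK1, phospho-Ser228, and phospho-Ser65 ubiquitin and Parkin. Normalize each to a mitochondrial loading control, then to your reference.
5. If Q126P accumulates poorly and lacks phosphorylation, run blue native PAGE. It should lose the roughly 700 kDa PINK1–TOM complex more severely than D384A.

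Anchored constructs have behaved inconsistently across labs, so check my ranking. Should yours give a signal, titrate doxycycline and compare phosphorylation with Parkin recruitment.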